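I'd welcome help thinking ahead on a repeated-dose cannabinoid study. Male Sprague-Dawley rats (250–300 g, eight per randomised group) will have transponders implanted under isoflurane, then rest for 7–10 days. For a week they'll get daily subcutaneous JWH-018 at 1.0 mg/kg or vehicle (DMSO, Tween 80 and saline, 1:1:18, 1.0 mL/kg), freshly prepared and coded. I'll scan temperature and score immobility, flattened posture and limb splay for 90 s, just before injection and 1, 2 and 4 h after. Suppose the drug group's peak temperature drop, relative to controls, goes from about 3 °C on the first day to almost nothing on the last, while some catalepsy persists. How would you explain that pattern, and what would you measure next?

This looks like tolerance, with CB1 receptors desensitising and downregulating more in thermoregulatory circuits than in motor circuits. Could habituation to injection or solvent mimic it? Handling typically warms rats by roughly a degree or less, and 0.05 mL/kg of DMSO should do little. Controls share both, so their effects largely subtract out and cannot explain a 3 °C difference disappearing.

Next, compare dose–response curves for temperature and bar-test catalepsy after repeated drug or vehicle, and measure CB1 binding and agonist-stimulated GTPγS binding in the preoptic hypothalamus and basal ganglia. Your pattern would indicate near-complete tolerance to hypothermia at this dose, with less tolerance to catalepsy.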